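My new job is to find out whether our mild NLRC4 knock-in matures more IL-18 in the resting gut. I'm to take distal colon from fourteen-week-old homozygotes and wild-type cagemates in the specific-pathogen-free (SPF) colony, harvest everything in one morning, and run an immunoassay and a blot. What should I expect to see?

I'm treating "resting" as though nothing else were driving the output. When a system has its own way of doing a job, an added one can seem to contribute nothing. I remember that tobacco lysate incorporates azido-phenylalanine into protein even without the engineered loading enzyme, probably because native enzymes fill in. A working preparation can then be hard to tell from a dead one.

My equivalent of those native enzymes is the microbiota, which induces IL-18 in wild types and mutants alike. So I expect similar bands, probably even if the mutation is active. I'd have to call that inconclusive.

What I need is the same comparison in germ-free littermates, where wild-type IL-18 all but disappears and the mutant's may hold up. I can't know beforehand that ours will, so the SPF groups stay. I'll measure serum IL-18 now to support a request for rederivation, then plan four age- and sex-matched groups. Before claiming more maturation, I'll want a low germ-free wild-type baseline and a heavier 18 kDa band in the mutants.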